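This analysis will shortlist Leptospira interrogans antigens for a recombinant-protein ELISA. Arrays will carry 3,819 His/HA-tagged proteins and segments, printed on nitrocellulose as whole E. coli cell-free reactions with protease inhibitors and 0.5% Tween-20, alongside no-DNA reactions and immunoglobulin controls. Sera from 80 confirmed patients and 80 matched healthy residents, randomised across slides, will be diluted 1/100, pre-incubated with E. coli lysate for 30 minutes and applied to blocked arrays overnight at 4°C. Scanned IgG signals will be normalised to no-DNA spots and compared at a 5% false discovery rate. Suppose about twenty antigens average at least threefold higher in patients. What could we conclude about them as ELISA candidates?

Consider what one of your proteins goes through. It is translated in E. coli extract, kept with detergent and protease inhibitors while awaiting printing, and dried onto nitrocellulose among a large excess of bacterial material. It then spends the night under serum that almost certainly contains antibodies to E. coli. Could the signal belong to its neighbours and vanish on purification?

By then, the lysate has absorbed much of that antibody, and whatever remains sees essentially the same extract in the no-DNA spots and thousands of others. A stronger anti-E. coli response in patients would lift spots broadly and be largely removed by normalisation. To explain your result, it would have to produce a threefold difference at just twenty positions, across sera randomised over slides. Recognition of the leptospiral products is much more likely.

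The protein's shape is a more realistic limitation. It is made without its normal export, lipidation or membrane insertion, and may partly unfold as it dries. Once bound and kept cold, it should change little overnight, but some conformational epitopes will already be missing. That mainly makes you overlook antigens. Your hits evidently retain epitopes that patient IgG recognises, and an E. coli recombinant adsorbed to an ELISA plate is likely to present many of the same ones. A few may purify or coat poorly, but there is no reason to expect wholesale loss.

Provided they pass your false discovery threshold, these twenty are a sound shortlist of antigens preferentially recognised by patient IgG, and I would expect many to remain discriminating after purification. Prioritise those recognised by many patients with little overlap with residents, and purify the same segments you printed. A threefold mean difference does not establish sensitivity or specificity, so measure those in the ELISA, singly and as a panel, using independent sera that include early cases and other febrile illnesses.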